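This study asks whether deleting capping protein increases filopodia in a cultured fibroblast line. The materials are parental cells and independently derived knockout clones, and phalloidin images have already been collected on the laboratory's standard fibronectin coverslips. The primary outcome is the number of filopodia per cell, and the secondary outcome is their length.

We will draw no conclusion from fibronectin alone, because knockouts can accumulate stress fibers and focal adhesions there while showing no extra filopodia. Parental cells and at least two clones will be plated in parallel on bare glass, poly-L-lysine and fibronectin, with equal serum. The two weakly adhesive surfaces will provide the primary test. We will calculate knockout minus parental values within each surface and compare those differences. An excess confined to weak adhesion will indicate masking, provided time-lapse imaging excludes retraction fibers. Every conclusion will name its substrate.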